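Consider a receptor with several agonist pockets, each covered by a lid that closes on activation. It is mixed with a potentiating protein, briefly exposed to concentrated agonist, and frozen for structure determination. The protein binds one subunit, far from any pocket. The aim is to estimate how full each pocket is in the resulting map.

The usual occupancy, [A]/([A] + Kd), assumes equilibrium. Yet entry requires an open lid, and a potentiator added first may remotely shut the contacted subunit's lid. If that lid is open a fraction f of the time, then, neglecting release, occupancy after time t is 1 − exp(−f·kon·[A]·t), where kon is the association rate constant. Sufficiently small f leaves this pocket closed but empty despite high agonist concentration [A], while uncontacted pockets fill. Evidence is limited, so test this by comparing the sites' densities in both mixing orders. For full occupancy, add agonist first.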